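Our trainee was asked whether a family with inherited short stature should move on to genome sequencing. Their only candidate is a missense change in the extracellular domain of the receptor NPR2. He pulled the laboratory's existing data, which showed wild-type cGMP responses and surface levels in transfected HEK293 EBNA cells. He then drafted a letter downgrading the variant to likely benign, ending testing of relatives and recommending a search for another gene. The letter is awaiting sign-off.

This letter could dismiss the family's true diagnosis. All three decisions rest on a protein-production line, where a defective receptor can reach the surface and signal normally, possibly because those cells fold it better. The evidence for this is limited and its frequency unknown, so check this variant directly.

Keep the classification uncertain and continue testing relatives. Ask for cGMP and surface measurements in a chondrocyte line and an unrelated non-production line, using matched constructs and timing. Both need wild type, empty vector, and benign and pathogenic controls. These should ideally include a mild folding mutant, which must fail for a normal result to count. Binding mutants alone won't do, because even forgiving cells expose them.

Score transfection-corrected responses as (variant − empty vector)/(wild type − empty vector), using each host's controls for thresholds. Only a pass in both supports normal function and strengthens the case for seeking another gene. Failure in both counts as damaging, regardless of the older data. Mixed results give no grounds for downgrading.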